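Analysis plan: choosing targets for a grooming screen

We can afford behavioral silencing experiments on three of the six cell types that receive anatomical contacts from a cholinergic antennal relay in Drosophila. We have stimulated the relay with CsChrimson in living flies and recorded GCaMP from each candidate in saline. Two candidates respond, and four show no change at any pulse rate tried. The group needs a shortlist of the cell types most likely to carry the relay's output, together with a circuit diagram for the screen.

Rationale. Ranking the existing amplitudes could discard real partners, because inhibition in the living brain can hide a connection completely. The two responders confirm that the relay is activated, but targets of the same neurons can be inhibited to different degrees. We will retest all four silent candidates under disinhibition before making the shortlist.

Acquisition. We will image dendrites at each contact and score axons separately, since an unmasked response may be convincing only in dendrites. Each fly will first receive four 5 s red light trains, spaced by 20 s, in carbogenated saline, using 10 ms pulses at 40 Hz.

Deciding condition. We will incubate for 15 minutes with 150 µM picrotoxin and 50 µM CGP54626, then stimulate identically in that bath. Together these block GABA-A, GABA-B and glutamate-gated chloride receptors. We will also test 300 µM picrotoxin with unchanged CGP54626, because the doses rest on one connection and the higher one may enlarge responses. Tetrodotoxin and excitatory antagonists are deferred until a response exists.

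Controls. Disinhibition releases spontaneous activity regardless of connectivity. Flies without the CsChrimson driver will therefore receive identical drugs and light, and only events locked to stimulation will count. Sexes and mating states will not be pooled.

Statistics. F0 is mean fluorescence between 10 s and 0.2 s before onset. We will integrate (F − F0)/F0 through the train and the following second, relative to the last prestimulus second. Fly averages, about 10-20 per group, will enter Holm-corrected Mann-Whitney comparisons.

Selection. Candidates will be classed as responsive in saline, responsive only after disinhibition, or unresolved. Both responsive classes are eligible for the screen, with anatomical contact strength deciding among them if necessary. Unresolved contacts stay on the diagram as dashed lines. Every drug result will appear beside its saline result, and no arrow will imply monosynaptic transmission, a site of inhibition or control by internal state.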